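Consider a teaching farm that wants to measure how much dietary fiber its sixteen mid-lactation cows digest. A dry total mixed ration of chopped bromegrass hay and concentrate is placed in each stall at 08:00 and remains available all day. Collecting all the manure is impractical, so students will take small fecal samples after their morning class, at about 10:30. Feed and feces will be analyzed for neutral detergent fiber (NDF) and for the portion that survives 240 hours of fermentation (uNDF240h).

An indigestible marker becomes more concentrated as the feed around it is digested. With all concentrations expressed on dry matter, this gives:

NDF digestibility (%) = 100 × [1 − (dietary uNDF240h / fecal uNDF240h) × (fecal NDF / dietary NDF)]

The equation assumes that the sample represents the day. Yet marker excretion is uneven, probably because meals and rumination move digesta in surges. Under this farm's routine, marker concentration and calculated digestibility tend to be lowest 0–4 hours after feeding and near their maximum at 12 hours. The students' plan would probably miss low by roughly one to three percentage points, however many mornings they repeated it.

They should come at 16:00, eight hours after delivery, on three days. A two-visit alternative is to average samples from 20:00 and the following 08:00, whose difference also approximates the daily range.

Support for these times is narrow, and accuracy against total collection is unconfirmed. A farm can check them by sampling several cows every 2–3 hours and pooling equal dry weights by cow. Silage, repeated or evening feeding, bunk competition, or early lactation calls for measuring the daily curve first.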